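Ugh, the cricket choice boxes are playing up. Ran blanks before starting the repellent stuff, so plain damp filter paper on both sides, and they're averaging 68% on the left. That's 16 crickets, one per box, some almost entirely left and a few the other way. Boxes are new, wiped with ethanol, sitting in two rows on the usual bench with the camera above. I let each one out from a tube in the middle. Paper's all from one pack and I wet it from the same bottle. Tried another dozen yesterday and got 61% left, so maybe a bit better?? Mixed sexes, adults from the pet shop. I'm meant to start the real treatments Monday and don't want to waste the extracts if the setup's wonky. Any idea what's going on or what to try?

It could still be chance, since crickets often settle in one spot, and 61% versus 68% is no real change. But both runs leaning left makes me suspect uneven light, as they prefer shade, or possibly a draught or warmth.

Before Monday, run about 24 fresh blanks with half the boxes turned 180°, counting each cricket once. If they favour the room's left, surround the bench with card, light it evenly from above and block draughts. If the bias follows the box, pipette equal water volumes and lift the release tube straight up. Put card between boxes too, so neighbours can't see each other.

If a mild lean remains, go ahead anyway. Put extract on the left in half the boxes, balanced across rows and sexes, with blanks alongside, so bias can't mimic repellency.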